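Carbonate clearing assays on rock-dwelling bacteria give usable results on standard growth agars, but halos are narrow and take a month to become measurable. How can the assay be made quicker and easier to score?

Put the carbonate in a thin overlay on a medium that favours acid production. Standard agars are rich in peptone, which buffers acid and releases ammonia, and a full depth of chalk takes a lot of acid to clear.

Start with a chalk-free base containing 10 g glucose, 0.5 g yeast extract, 0.5 g ammonium sulphate and 15 g agar per litre, plus dilute mineral salts with little phosphate. Pour 15 ml, then add 4 to 5 ml of agar containing 3 to 5 g/l fine precipitated calcium carbonate. Keep it swirling and pour on a level bench so the cloudiness is even.

Spot 5 µl of dense suspension and photograph against black with side lighting twice a week. Record halo diameter minus colony diameter, and scrape off apparent negatives at the end to check underneath. Strong acid producers should show within one to two weeks. Compare a few known positives and negatives on the old and new plates first, since strains differ in their preferred sugar and nitrogen source. If growth is poor, use R2A with added glucose as the base. For Streptomyces from caves or similarly carbon-poor rock, also try minimal chalk agar with and without glucose, since sugar can suppress their clearing on that medium.

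For an earlier hint, run chalk-free plates with 20 mg/l bromocresol purple, though yellowing shows only acidification. If you need to rank strains, measure dissolved calcium in chalk broth with a colorimetric kit against sterile controls.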